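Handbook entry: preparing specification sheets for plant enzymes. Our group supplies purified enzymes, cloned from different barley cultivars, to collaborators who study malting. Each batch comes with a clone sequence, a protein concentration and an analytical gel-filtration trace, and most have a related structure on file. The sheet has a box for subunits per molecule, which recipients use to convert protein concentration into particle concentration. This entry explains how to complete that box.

1. Enter the column result as "apparent mass". Dividing it by chain mass can give a convincing but wrong integer, because migration depends on shape and complexes can separate during the run. Even a match to the structure is insufficient, since six subunits can travel like four.

2. Check the cultivar's sequence against the structure's, residue by residue. Mark every cysteine gained or lost, because one can be enough to favour another assembly.

3. Load neighbouring SDS-PAGE samples with and without reductant, leaving an empty lane between them. Disulfide-bonded pairs can be units of something bigger. If you find them, weigh the native protein with and without DTT, or test a cysteine replacement.

4. Obtain masses that do not rely on shape, ideally in two ways. This step settles the number. Mass photometry accepts most buffers at around 100 nM but overlooks particles under 30–40 kDa. Native mass spectrometry handles about 0.2–40 µM, needs volatile buffer and yields relative abundances. Multi-angle light scattering gives an average when forms elute together.

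5. Repeat across a dilution series and after several waiting times, because recipients will dilute the stock. A changing distribution signals equilibrium. For monomers pairing up, fit Kd = [monomer]²/[dimer]. A mixture that never changes may be covalently or kinetically locked.

6. Use optional evidence cautiously. Fit complete X-ray scattering curves to mixtures, including forms the crystal lacks, because a forward-scattering average can echo the column's mistake. With AlphaFold Multimer, try different chain counts and examine models above ipTM 0.85 for clashes or unfinished symmetry. These remain suggestions.

7. Compare techniques at similar concentrations, then fill in every species found, with cultivar variant, buffer, concentration and redox state. Some enzymes will have just one form. If you have only the trace, write "provisional", and do not apply a correction factor, since the error can go either way.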